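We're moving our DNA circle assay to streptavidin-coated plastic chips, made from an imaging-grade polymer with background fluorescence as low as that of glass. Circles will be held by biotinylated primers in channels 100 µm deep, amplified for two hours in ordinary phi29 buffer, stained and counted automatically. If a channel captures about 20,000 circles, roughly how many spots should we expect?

Plastic usually raises fears of autofluorescence, but your choice of polymer takes care of that.

What makes the number hard to predict is that the things you count will be built while touching a wall. Software looks for compact peaks, and anything that sprawls along its support may offer it several peaks, or none above threshold.

On streptavidin glass, rolling circle products made in ordinary buffer become just such dim, ragged objects, probably because the DNA clings to the surface. Your channel has a similar coating, so I suspect you'll see well under 20,000 spots, some of them pieces of the same product. You might then reject a perfectly good chip. That is an extrapolation, though, and plastic may behave differently.

On glass, having 15% PEG 4000 present during amplification gives close to one bright, round spot per captured circle, and compaction oligonucleotides fall far short of that. The optimum comes from one slide type, so load matched channels and amplify with 0, 10, 15 and 20% PEG. Compare count, brightness and roundness. Estimate capture by digital PCR, as input minus unbound circles, and expect 20,000 spots only once you have a condition that brings spots per captured circle near one.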